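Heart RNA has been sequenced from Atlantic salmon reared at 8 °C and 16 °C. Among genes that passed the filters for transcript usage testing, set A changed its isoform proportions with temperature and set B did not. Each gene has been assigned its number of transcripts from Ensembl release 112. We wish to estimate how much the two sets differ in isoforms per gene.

Let X be the number of transcripts a pipeline would list without restriction. If it keeps at most c, we observe Y = min(X, c). Tabulating the complete annotation reveals a stop at ten, suggesting c = 10, although this mechanism is unconfirmed.

Below ten, Y equals X. At ten, we know only that X ≥ 10. If a fraction p of a set sits there, missing e transcripts on average, then

mean(Y) = mean(X) − p × e.

Hence the observed difference equals the unrestricted difference minus (pA × eA − pB × eB). The richer set usually loses more, shrinking the gap.

We can measure p but not e, so we cannot undo the loss. We therefore report p for each set, label the last histogram bin "≥10", and exclude that bin from both means. These lower means describe only genes below ten and need not be less biased.

Ceiling genes still outrank all others, but their internal order is unknown. We thus run an expression-stratified permutation Wilcoxon test with them tied and again without them, reporting any disagreement as dependence on uncertain counts.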